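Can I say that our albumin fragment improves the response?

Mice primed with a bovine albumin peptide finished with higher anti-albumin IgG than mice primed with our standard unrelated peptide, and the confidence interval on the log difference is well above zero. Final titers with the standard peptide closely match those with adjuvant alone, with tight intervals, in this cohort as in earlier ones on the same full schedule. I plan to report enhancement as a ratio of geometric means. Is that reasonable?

Best answer: Yes. This reading goes wrong when the unrelated peptide itself drags down the response to the later protein immunization, making the test peptide look better than it is. Only a comparison with adjuvant alone through the complete regimen reveals that. You already have that comparison, and your control matches closely, so a depressed baseline does not explain the gap. Go ahead and calculate 10 raised to the difference in mean log10 titers, transform the confidence limits likewise, and report enhancement, showing the adjuvant-only values alongside.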